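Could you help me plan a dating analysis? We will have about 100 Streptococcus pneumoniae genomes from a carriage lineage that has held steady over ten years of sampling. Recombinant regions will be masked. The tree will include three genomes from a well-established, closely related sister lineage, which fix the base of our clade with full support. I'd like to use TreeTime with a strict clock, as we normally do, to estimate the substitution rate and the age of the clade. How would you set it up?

TreeTime is a good choice here. It runs into trouble when it has to find the root by root-to-tip regression. On simulated strict-clock trees from constant-size populations, it then misplaces the root often enough to fail diagnostics roughly 20-40% of the time. Your sister lineage settles the root, so that search is unnecessary. Given the correct root, TreeTime passes on such trees about as often as BactDating, treedater or LSD, even when it estimates the rate itself.

Here is how I would run it.

1. Build the tree from the masked alignment with all the genomes included, and root it on the branch leading to the sister lineage.

2. Remove the three sister genomes, preserving the root of your clade. They have done their job, and you want the rate within your own lineage.

3. Prepare the table of sampling dates, and check that its names match the tip labels.

4. Run TreeTime with a strict clock and the --keep-root option, so that it leaves your root in place. Give it the alignment or the correct sequence length, and let it estimate the rate.

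5. Confirm that the first split in the dated tree is the one you supplied.

6. Run the posterior predictive and residual checks available in DiagnoDating, as you would with any dating tool. Use pseudo-posterior trees for the residuals, because testing the single point estimate can produce a false rejection.

7. If either check fails, examine the clock model, any remaining recombination, population structure and the strength of the temporal signal. Regression rooting cannot be responsible, since you won't have used it.

8. Report the rate and the clade's age with their uncertainty, along with both checks and a sentence explaining how the tree was rooted.

Supply your root and go ahead with TreeTime as usual.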